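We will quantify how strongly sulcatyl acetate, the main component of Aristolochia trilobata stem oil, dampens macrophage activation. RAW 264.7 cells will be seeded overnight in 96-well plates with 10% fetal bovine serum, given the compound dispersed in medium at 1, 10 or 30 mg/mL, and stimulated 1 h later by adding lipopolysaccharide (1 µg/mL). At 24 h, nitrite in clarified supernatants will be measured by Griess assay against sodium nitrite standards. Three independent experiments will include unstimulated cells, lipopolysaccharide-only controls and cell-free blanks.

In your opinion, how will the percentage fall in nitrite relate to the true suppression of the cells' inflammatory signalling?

The Griess assay measures nitrite accumulated from nitric oxide, so its signal depends on both the number of living macrophages and how much each produces. A dead cell and a fully suppressed cell look the same.

That distinction matters at these doses. With a molecular mass of about 170, sulcatyl acetate at 1, 10 and 30 mg/mL is nominally about 6, 60 and 180 mM. The upper doses amount to roughly 1 to 3% of an oily ester, enough to form droplets and disrupt membranes. Binding by 10% serum cannot absorb that load. Extensive death is likely at those doses, and even 1 mg/mL may be harmful. Exposure also begins hours before inducible nitric oxide synthase appears, so cells killed early will contribute almost no nitrite.

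The percentage fall will therefore probably overstate the suppression of signalling, and could approach 100% without any specific anti-inflammatory action. None of the planned controls measures survival, and three repeats would simply reproduce the bias.

Run a dilution series extending down into the micromolar range, and measure viability at 24 hours in the same lipopolysaccharide-treated wells, for example by live/dead cell counting. Interpret nitrite only where viable cell numbers remain at roughly 90% or more of the lipopolysaccharide-only control. Dividing by survival will not rescue the toxic doses, because the remaining cells are also injured.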